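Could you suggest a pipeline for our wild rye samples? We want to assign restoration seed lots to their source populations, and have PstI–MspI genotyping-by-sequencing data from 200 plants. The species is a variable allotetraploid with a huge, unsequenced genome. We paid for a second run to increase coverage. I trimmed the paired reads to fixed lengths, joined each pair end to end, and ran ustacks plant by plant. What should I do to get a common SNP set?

Do the merge across plants with ustacks itself, at a minimum depth of one. The standard cstacks merge can cost you most of your shared tags unnoticed, and your extra coverage could increase that loss.

To prepare the input, take all the consensus sequences from your existing output and rename each with its plant and locus identifiers. Combine them into a mock FASTQ, assigning every base the same high quality. Use `-m 1`, since even a lone record is a whole locus, and start with `-M 2 -N 4` to accommodate variation between plants. From the names in each cluster, work out how many different plants contributed, and retain tags seen in 100 or more.

Your next priority is removing allelic duplicates. Run blastn with the retained tags as both query and database, and choose one representative wherever a group is at least 98% identical. If both alleles stay, reads sort between them and heterozygotes pass for two invariant loci. At a permissive presence threshold, that could hide around half your SNPs.

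Map each plant's trimmed reads to the reduced set with Bowtie 2, then use GATK, treating genotypes below about eight reads as missing. Because you joined the mates, remove SNPs on either side of the seam, where indels generate spurious variants.

Your tetraploid also needs a check for merged homoeologs. Repeat with nearby mismatch and identity values, and allow fewer mismatches or demand higher identity if you see too many heterozygotes or contradictory genotypes within a tag. Conversely, if lowering the presence cutoff reduces the SNP count, look for alleles that remain separate.

This advice rests on only a few plant datasets and older programs, so run your installed cstacks with equivalent settings too. You should retrieve almost all its shared tags, with little extra if it is working well. Also subsample your reads to confirm that shared tags climb to a plateau. Your digest favours low-copy DNA, but add a repeat screen if you later use methylation-insensitive enzymes.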